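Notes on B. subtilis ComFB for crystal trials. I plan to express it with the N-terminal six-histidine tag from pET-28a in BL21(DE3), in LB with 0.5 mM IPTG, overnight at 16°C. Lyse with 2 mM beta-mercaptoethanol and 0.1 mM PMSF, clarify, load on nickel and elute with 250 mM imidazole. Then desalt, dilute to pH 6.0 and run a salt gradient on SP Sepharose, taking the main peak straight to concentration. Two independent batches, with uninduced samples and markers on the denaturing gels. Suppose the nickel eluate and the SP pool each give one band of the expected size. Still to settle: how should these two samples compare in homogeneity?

A single band on a denaturing gel shows that the chains have similar sizes, but says little about their charge or small chemical modifications. The question is whether this construct and host are likely to produce variants that nickel would collect together and SP Sepharose would separate.

There is a specific reason to expect them. The pET-28a tag begins Met-Gly-Ser-Ser before the histidines, and removal of the methionine exposes a glycine amino group that is particularly prone to gluconoylation. BL21(DE3) lacks 6-phosphogluconolactonase, so reactive 6-phosphogluconolactone accumulates and acylates this group. The adducts add 258 Da, or 178 Da after loss of phosphate. Both retain the histidines, bind nickel and usually run with the unmodified protein. Uninduced samples and markers cannot expose them, and independent batches would reproduce them. As a rough estimate, they could make up several percent to a few tens of percent, enough to matter when judging homogeneity.

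At pH 6.0, the unmodified amino terminus is mostly protonated. Acylation removes that positive charge, and the phosphorylated adduct adds negative charge as well. Modified molecules should therefore bind SP more weakly and elute at lower salt, as an earlier peak or leading shoulder. Separation may be incomplete, especially if modified and unmodified chains associate, but taking the main peak should deplete them.

The SP pool should thus be more homogeneous than the nickel eluate, despite their identical gels. The eluate probably contains unmodified and gluconoylated or phosphogluconoylated ComFB, whereas the main SP peak should be enriched in the unmodified form. Collect narrow fractions, exclude the leading shoulder, and compare intact masses before concentration, looking for +178 and +258 Da relative to the chain lacking its first methionine. If adducts persist, thrombin cleavage of the tag followed by repurification will remove the modified site.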